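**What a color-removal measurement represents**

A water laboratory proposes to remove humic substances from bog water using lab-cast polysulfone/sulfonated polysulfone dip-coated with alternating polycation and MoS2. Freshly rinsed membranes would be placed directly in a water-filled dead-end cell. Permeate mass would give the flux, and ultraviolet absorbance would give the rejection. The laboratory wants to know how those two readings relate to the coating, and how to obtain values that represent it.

Each permeate sample pools the water passing through every part of the disc. Let a fraction f of the area be exposed support, with flux Js and rejection Rs, and let the coated remainder have flux Jc and rejection Rc. Treating them as parallel paths gives

J = (1 − f)Jc + fJs

R = [(1 − f)JcRc + fJsRs]/J.

Since exposed support passes more water and retains less solute, increasing f raises flux and lowers rejection. The readings represent the coating only when f is near zero, and high flux alone cannot tell you that it is.

Electrostatic attraction does not ensure this condition. On this support, MoS2 multilayers that have never been dried can partly detach in water. Brief drying largely prevents that, at a price in permeability. The price is about 20% with PrGO, reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride), and about 40% with the free polymer. PrGO also swells less and gives a lower cutoff, so the procedure follows:

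1. Soak the negatively charged support for 15 minutes in presonicated PrGO at 0.5 g/L and about pH 7, and rinse with water.
2. Soak for 15 minutes in presonicated MoS2 at the same concentration and pH, and rinse again.
3. Repeat to nine bilayers, since delamination begins beyond about twelve.
4. Dry for 10 minutes at 60 °C. Avoid complete dehydration of the support, to guard against pore collapse.
5. Immerse and inspect for detached film.
6. Precompress at 60 psi and measure at 40 psi. Permeability is permeate volume divided by area, time and pressure. Obtain Js from identically dried bare support, because it also loses permeability.
7. Filter the bog water and calculate rejection as one minus the ratio of permeate to feed absorbance.

The laboratory should replace the direct wet transfer with this oven step and report both readings from the briefly dried PrGO membranes.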